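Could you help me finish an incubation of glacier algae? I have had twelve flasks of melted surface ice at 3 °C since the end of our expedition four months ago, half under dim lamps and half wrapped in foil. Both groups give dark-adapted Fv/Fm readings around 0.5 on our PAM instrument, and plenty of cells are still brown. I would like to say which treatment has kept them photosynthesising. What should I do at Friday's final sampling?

Make Friday's priority a rapid light curve on every flask. Stored algae can keep both their colour and a field-like Fv/Fm after electron transport has become undetectable, so either group could be inactive.

1. Dark-adapt all samples equally, for at least five minutes, and record Fv/Fm.
2. Give the same samples nine 20-second light steps, rising to about 3,500 µmol photons m⁻² s⁻¹.
3. At each irradiance E, compute relative electron transport as rETR = 0.5 × E × (Fm′ − F)/Fm′.
4. Where there is a response, fit rETR = E/(aE² + bE + c) and obtain rETRmax = 1/(b + 2√(ac)). Where there is none, test a filtered blank and active algae before recording "undetectable".
5. Count pigmented and unpigmented cells, noting collapse and chytrid fungi.

Compare the treatments' photophysiology only if transport is measurable, and describe your earlier readings simply as persistent variable fluorescence. Keep any unresponsive flasks, because telling dormancy from death takes repeated curves over at least a week in favourable conditions.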